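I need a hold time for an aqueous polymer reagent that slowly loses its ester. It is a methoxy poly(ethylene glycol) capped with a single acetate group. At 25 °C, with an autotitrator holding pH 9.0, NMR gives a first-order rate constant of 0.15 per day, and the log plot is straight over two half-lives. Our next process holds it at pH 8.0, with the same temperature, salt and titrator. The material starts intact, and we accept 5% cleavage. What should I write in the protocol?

Your ester sits alone on an uncharged chain with no amino groups, so ordinary hydroxide scaling is appropriate.

That scaling fails for polymers of 2-(dimethylamino)ethyl acrylate, where lowering the pH protects far less than predicted, probably because neighbouring amines alter the ester's surroundings. Those polymers also hydrolyse quickly at first and then slow down, probably as carboxylates accumulate along the chain. Your reagent has no such neighbours, and its cleaved acetate diffuses away. The straight log plot supports using a single constant, and both pH values lie in the range where hydroxide dominates the hydrolysis of a simple ester.

Go ahead with the usual calculation. Dropping one pH unit divides the rate constant by ten, giving 0.015 per day. The time to 5% cleavage is −ln(0.95)/0.015, or about 3.4 days. Write three days at pH 8.0 and 25 °C in the protocol. Keep the titrator running, since hydrolysis produces acid, and take a routine spectrum at the end of the first hold.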